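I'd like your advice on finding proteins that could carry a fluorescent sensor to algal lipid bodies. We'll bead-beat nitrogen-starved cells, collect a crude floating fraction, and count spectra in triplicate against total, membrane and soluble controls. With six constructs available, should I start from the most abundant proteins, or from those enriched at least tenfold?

One of your options eliminates candidates untested, and a hurdle like that systematically loses true cases with an unexpected profile. Counting only visible mammary organoids, for instance, misses progenitors whose clones are tiny.

For you, enrichment is the hurdle. In crude preparations even the major coat protein can lack it against every control, possibly through contamination and shedding, so you could discard an excellent carrier.

Start with abundance, which discriminates better on the limited evidence available. Divide counts by length, normalize within each sample, remove obvious contaminants and choose from the top. Use enrichment to break ties, but include a couple of unenriched proteins. Neither induction nor a predicted anchor should outrank abundance. Provided that droplets stain intact and the coat protein is plentiful, don't let its ratio set your cutoff or make you start again.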